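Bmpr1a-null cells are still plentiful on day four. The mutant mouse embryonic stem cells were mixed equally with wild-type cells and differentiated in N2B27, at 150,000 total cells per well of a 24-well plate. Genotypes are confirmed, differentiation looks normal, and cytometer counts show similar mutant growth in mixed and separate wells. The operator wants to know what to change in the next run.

Try fewer cells first. Reseed about 19,000 of each genotype per well, giving 20,000 total cells/cm², and bracket this with twofold steps. Give monocultures the same totals.

Adding cells to increase contact is likely to make matters worse. Amino acid shortage induces ATF4, which keeps these mutants alive, and wild-type cells need proline in the medium to turn that protection off. Heavily seeded wells probably have too little left.

Change the medium daily, keeping its volume constant and its proline near 0.2 mM. Do not force the result with a large supplement, because another 0.5 mM kills cells grown alone too.

On days three and four, divide mutant counts by mutant numbers seeded. Divide the coculture value by the monoculture value and subtract the result from one. Use whichever density gives the greatest elimination without harming monocultures.

This remedy may not work everywhere, as reports from other labs are mixed and depletion is still an inference. Check it by assaying proline in spent medium at your original density and seeing whether replacing the shortfall restores killing.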